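A bulky or charged addition can spoil one of a protein's interactions while leaving routine checks normal. The A2A adenosine receptor, given a large tag on its cytoplasmic end, binds antagonists as usual but needs far more agonist to signal. The tag probably obstructs its G protein, which the binding assay does not test.

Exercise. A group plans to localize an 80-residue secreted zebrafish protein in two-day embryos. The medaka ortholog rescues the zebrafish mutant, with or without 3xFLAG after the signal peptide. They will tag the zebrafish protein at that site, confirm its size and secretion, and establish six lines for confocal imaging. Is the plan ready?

Solution. Nothing here tests whether the modified molecule works, and an obstructed protein can still be made and transported. Size and secretion are the equivalents of antagonist binding, while the only functional evidence concerns another protein. Six lines might all display an inactive product.

The plan needs a pilot. In fungi, functionally interchangeable orthologs can differ completely in tolerating the same insertion, even when both reach the proper compartment. The cause is unknown, and fish must be tested directly. Relocating the tag fixes the receptor, but here every placement might fail. Compare this fusion, a shorter tag and another site for rescue against wild type, mutant and untagged complement. Hold the functional medaka fusion in reserve as an explicit surrogate, and verify the location by blotting fractions for untagged zebrafish protein, with compartment and rupture controls.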